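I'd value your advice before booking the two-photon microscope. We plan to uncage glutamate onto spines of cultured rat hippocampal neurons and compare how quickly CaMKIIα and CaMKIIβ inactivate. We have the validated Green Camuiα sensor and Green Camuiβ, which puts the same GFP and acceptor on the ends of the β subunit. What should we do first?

Your validation belongs to α alone. In cleared HEK293 lysate, Green Camuiα is full size, whereas much of Green Camuiβ is undersized. Its state in neurons is unsettled, but missing neighbours could shorten signals, since CaMKII subunits sustain activity by phosphorylating each other.

Run extracts of your neurons on a size-exclusion column, comparing the β sensor with β tagged only with GFP. Include GFP-CaMKIIα to mark full size. Blot supernatant and pellet for GFP to catch cleavage or losses. Begin β calibration once sensor and reference are both intact and full size.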